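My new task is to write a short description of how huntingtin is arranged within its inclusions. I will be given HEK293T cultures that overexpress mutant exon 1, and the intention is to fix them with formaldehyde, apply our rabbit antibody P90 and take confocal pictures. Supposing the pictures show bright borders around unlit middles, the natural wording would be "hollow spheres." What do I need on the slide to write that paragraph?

I need a second antibody. In these fixed, overexpressing cells, mouse PHP9 fills inclusions that P90 merely outlines, so my "hollow spheres" could be full of huntingtin.

I'll apply both overnight at 4 °C, P90 at 0.5 μg/ml and PHP9 at 3–4 μg/ml, with untransfected cells as a control. P90 stays because PHP9 shows diffuse protein poorly. Then I'll image both channels through each inclusion's middle.

Where PHP9 fills a ring, I'll write that staining depends on the antibody and that the core is neither empty nor shut to all antibodies. Two rings, or weak PHP9, would leave me with no statement about the core, and I'd try another clone or epitope retrieval.

My benchmate, reading this, asks, "Do we actually know why one gets the middle and the other doesn't?"

No, the cause is unsettled. The core might expose different binding sites, or a dilute or tightly binding antibody might be used up at the edge. My description holds under either explanation, so I'm ordering PHP9 today.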